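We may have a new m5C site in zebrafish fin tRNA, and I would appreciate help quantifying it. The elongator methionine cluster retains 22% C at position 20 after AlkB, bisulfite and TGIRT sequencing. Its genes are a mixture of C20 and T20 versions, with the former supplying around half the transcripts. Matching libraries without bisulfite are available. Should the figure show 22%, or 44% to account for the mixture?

Dividing by the C20 share is customary, but assumes U20 transcripts only dilute the signal. They can create it, because modified U20, probably acp3U, survives AlkB and often reads as C after TGIRT. Plot neither value yet. Separate members using differences outside position 20. In AlkB-only reads, measure the C20 share, f, and the U20 members' C-reading rate, e. Call m5C only if retention clearly exceeds (1−f)·e or persists in independently assigned C20 bisulfite reads. Otherwise exclude the site as likely uridine misincorporation, which your adjustment would have doubled.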